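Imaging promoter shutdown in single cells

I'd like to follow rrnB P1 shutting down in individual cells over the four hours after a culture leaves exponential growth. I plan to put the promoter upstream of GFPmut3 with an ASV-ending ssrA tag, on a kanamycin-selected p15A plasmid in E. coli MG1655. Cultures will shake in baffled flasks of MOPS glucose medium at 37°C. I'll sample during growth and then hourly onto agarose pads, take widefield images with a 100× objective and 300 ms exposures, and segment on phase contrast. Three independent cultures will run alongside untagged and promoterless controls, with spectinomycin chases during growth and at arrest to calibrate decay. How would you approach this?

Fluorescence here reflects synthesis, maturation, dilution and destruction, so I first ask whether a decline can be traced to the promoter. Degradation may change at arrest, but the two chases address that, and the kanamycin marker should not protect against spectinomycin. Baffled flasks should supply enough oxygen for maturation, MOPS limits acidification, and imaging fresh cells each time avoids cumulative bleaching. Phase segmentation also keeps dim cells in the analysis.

Next I ask whether the tag leaves enough signal to follow, since it removes GFP during growth as well as after shutdown. A destabilized reporter fails when cells start so close to autofluorescence that no decline can be measured. That is a real risk with a single chromosomal copy, a weak promoter or a species in which the tag behaves differently. Here, one of the strongest promoters in E. coli drives bright GFPmut3 from a multicopy plasmid, and ASV is a well-established tag in this host. Growing cells should stand well above the promoterless control, so I see no need for a milder tag.

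The timing also fits. A half-life on the order of an hour or two allows a clear fall within four hours, although fluorescence will lag behind transcription, and the chases will measure that decay.

I would go ahead as planned. As a cheap precaution, I would make the pads from filtered spent medium and image promptly, so that fresh glucose does not restart the promoter in arrested cells.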